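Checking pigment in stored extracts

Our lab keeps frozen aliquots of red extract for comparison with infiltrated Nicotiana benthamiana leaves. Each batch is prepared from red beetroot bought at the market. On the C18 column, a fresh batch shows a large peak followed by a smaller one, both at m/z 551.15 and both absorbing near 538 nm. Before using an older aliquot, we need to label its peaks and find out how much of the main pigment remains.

1. Note the source. Leaves of N. benthamiana given only CYP76AD1 and DODA1 probably make the look-alike isomer gomphrenin I through host glucosylation, and need both standards. This extract comes from beetroot, whose own pathway makes the 5-O-glucoside, so the usual assignment holds.
2. Run the aliquot under the original conditions so that areas are comparable. Label the first peak betanin and the second isobetanin, following their normal elution order.
3. Divide betanin's area at 538 nm by its fresh value to estimate the fraction remaining, since the pigment degrades in storage.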